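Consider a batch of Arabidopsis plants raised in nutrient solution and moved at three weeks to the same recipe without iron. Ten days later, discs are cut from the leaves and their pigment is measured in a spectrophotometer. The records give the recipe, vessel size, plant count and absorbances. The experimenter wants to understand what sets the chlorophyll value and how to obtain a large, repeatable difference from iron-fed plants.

Each chlorophyll value arises from both the iron a leaf lacks and the other metals it receives. A root short of iron makes more IRT1, a transporter that also carries manganese and zinc, and more NRAMP1, which carries manganese. These metals build up and probably aggravate the yellowing. The design follows from this.

First, a vessel of volume V with a metal at concentration C contains C × V of it. Shared among N plants, the supply is S = C × V ÷ N. Raising N to consume trace iron also lowers S for manganese and zinc, so crowding leaves plants greener.

Second, strong chlorosis requires a large V ÷ N. Use 400 ml for a single plant and replicate whole vessels. Symptoms remain clear at 100 ml, while volumes beyond 400 ml are untested.

Third, C must stay high. Diluting both metals relieves yellowing, although diluting just one does not, so retain their normal Hoagland concentrations. Old solution may lose them too, so do not skip renewals to deplete iron. As renewal's effect is unknown, hold its timing constant.

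Fourth, supply matters only if uptake is active. Sulphur starvation can dampen the iron-uptake response, so sulphate must be adequate.

Fifth, a fair comparison requires equal S. Match V ÷ N across genotypes, treatments and iron-fed controls.

Finally, measure leaves that developed under these conditions. Extract discs of young leaves in pure acetone in darkness, and use the absorbances at 661.6 and 644.8 nm:

Chlorophyll (µg/cm²) = (7.05 × A661.6 + 18.09 × A644.8) × extract volume (ml) ÷ disc area (cm²).

An unexpectedly high value calls for checking density and leaf manganese, zinc and iron before inferring contamination.

This argument predicts only a direction, and its experimental support is narrow. Pilot several densities to find the size of the effect, and do not assume it extends to soil or grasses.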